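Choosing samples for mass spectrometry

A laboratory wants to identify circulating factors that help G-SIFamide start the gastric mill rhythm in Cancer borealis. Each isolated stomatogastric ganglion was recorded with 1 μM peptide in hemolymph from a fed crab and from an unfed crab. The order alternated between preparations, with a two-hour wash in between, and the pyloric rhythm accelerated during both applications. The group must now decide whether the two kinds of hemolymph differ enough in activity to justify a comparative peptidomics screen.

The customary analysis takes the fed-minus-unfed difference within each ganglion, but half of those measurements come from a desensitized circuit. One exposure to G-SIFamide in hemolymph suppresses later gastric mill activation for hours. Alternating the order only dilutes any feeding effect, so a worthwhile screen could be cancelled. Pyloric acceleration offers no reassurance, because it survives the desensitization.

Base the decision on first exposures alone. Group the ganglia by the hemolymph in which they first met the peptide. Recognize the rhythm by inferior cardiac neuron bursts of at least one second, accompanied by pyloric interruptions and coordinated gastric neuron firing, without demanding strict alternation of the lateral and dorsal gastric neurons. Skip the first minute and label four 200-second segments rhythmic, irregular, or nonrhythmic. Then compare rhythmic fractions and long burst counts between groups, with one value of each per ganglion.

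The evidence for a feeding effect is still modest. If the estimate is too imprecise to justify the screen, add fresh ganglia, each randomized to a single hemolymph type.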